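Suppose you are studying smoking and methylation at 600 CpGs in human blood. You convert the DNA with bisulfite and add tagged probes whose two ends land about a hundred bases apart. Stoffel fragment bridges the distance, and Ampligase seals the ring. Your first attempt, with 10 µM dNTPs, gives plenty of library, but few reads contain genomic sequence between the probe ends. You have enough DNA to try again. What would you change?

Most of you want to feed the polymerase more. Try giving it much less. The rings you want compete with empty and chimeric products, and faster synthesis need not help them win. Km cannot tell you that outcome.

Drop to between 5 and 50 nanomolar, and let the fill run sixteen hours at 50 °C. Shorter or hotter fills tend to lose inserts. Use 100 nanograms of DNA and 25 picomolar of each probe. Multiply genome copies by targets by gap length, and you need about three femtomoles of nucleotide. At five nanomolar, 25 microliters holds forty times that.

We don't know the mechanism, and some labs succeed with more, so check for yourself. Run the whole panel at 5, 50 and 500 nanomolar, at both 50 and 53 °C. Sequence everything, because you have seen how yield deceives. Shortlist by insert fraction, and choose by targets covered. Afterwards, merge reads sharing a tag and validate against another assay.

And budget for losses. Without rebalancing, perhaps 300 of your sites will reach twenty reads.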